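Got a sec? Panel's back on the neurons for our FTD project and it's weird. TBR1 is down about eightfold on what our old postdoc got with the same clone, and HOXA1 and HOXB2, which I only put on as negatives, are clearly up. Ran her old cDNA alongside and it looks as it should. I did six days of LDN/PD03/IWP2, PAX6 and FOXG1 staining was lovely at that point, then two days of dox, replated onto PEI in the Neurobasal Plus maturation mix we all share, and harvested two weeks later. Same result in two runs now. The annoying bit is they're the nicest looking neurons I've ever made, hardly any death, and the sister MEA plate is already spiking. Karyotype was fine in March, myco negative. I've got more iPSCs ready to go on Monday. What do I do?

My bet is replating straight into the Plus mix. Young NGN2 neurons still respond to regional cues, so Neurobasal Plus/B-27 Plus can posteriorise them even after good FOXG1 staining. Retinoid in the supplement is the likely but unproven cause, as HOXA1 and HOXB2 respond to retinoic acid. Posteriorised neurons can look and fire beautifully. Compare the recipe with your postdoc's, ask whether anyone added retinoic acid, and check the dox medium too.

Less likely, weak IWP2 left a posterior population that your staining missed, so make a fresh aliquot. The richer medium could also be rescuing cells that died in her cultures.

Go ahead on Monday, keeping vitamin A out through patterning and dox. At replating, split into the shared mix, fresh standard Neurobasal with B-27 minus vitamin A and your usual growth factors, and that same fresh medium with 100 nM retinoic acid. Put most cells in the vitamin A-free arm. After seven days, when identity is more settled, move that arm to fresh Plus medium to support firing, leaving a few wells unswitched. Collect RNA on day six, at replating, and one and two weeks later for FOXG1, TBR1 and both HOX genes.

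If HOX rises only in the shared mix and retinoic acid arms, adopt the delayed switch. If it's already up at replating, look upstream, replacing the inhibitors. If that fails, thaw an earlier vial and follow her exact recipe. Meanwhile, keep these two runs out of your cortical FTD dataset.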